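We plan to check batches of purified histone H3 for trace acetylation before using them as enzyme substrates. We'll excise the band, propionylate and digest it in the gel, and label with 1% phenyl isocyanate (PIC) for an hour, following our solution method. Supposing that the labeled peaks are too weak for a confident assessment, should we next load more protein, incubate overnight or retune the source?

Before any of those, consider that you've changed what goes into a reaction without changing the recipe. Anything eluted from a support may be accompanied by competitors for the reagent. A small product peak can then mean poor conversion, and if the reagent is spent, waiting won't replace it.

Competition is only a proposed explanation here, but your method does leave gel-extracted histone peptides partly unlabeled. Some signal would be sitting at other masses, and a batch with trace acetylation might pass as clean.

First search again with N-terminal PIC (+119.0371 Da) as a variable modification, looking for unlabeled partners of abundant peptides. Then repeat with conditions suited to gels, which I would use from the outset. Extract without formic acid, and in a fume hood add 3 µl of fresh 5% (v/v) PIC in acetonitrile to 10 µl of buffered peptides. Give it 90 minutes at 37 °C. If much remains unlabeled, confirm that the pH is 8.5 and the reagent fresh, then vary concentration and time separately.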